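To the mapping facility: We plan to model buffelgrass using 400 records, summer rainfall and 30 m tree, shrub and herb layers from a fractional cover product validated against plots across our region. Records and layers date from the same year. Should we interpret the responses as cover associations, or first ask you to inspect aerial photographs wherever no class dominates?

Reply: Vegetation change between mapping and sampling is the usual objection, but your dates match.

Layers like these can resemble scores that carry a hidden second quantity, which then masquerades as biology. Ventricle size possibly does this in brain studies, shifting both fluid protein levels and MRI measures. For that to happen here, values would have to encode agreement among classified maps, as consensus layers do. With those, a plant in disputed pixels seems to avoid nearly every class, so we map the maximum class value before inferring avoidance or edges.

Your product estimates cover itself and has been validated locally. A low maximum therefore describes real ground with no dominant plant layer, and that diagnostic does not apply. Go with your first option: fit the model, plot suitability against percentage cover, and report the associations with their intervals.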